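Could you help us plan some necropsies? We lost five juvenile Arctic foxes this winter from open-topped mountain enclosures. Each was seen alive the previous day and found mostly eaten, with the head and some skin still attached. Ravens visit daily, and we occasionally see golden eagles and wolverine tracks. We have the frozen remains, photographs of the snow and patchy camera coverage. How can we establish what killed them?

Birds can strip a fox within hours, so relying on wounds that bled tends to miss eagle kills. Your best remaining evidence may be feathers the fox bit from its attacker.

1. Start with the mouth, before skinning. Record whether the jaws are closed, then inspect the teeth, cheeks, tongue and throat. Photograph feathers in place, lift them with clean forceps and store them separately and dry.
2. Swab wound margins for DNA and skin the head and forequarters. Search the nape, shoulders and underside of loose skin for talon punctures, distinguishing them from paired, crushing bites. An intact skull does not clear an eagle.
3. Check severed ribs for tooth marks, since feeding eagles cut ribs too.
4. Have the feathers identified, because they could come from ravens or a meal.

Assign eagle predation where talon wounds bled, and probable eagle predation where the mouth holds eagle feathers and nothing implicates another killer. Leave feeding signs alone as undetermined. An empty mouth excludes nothing. Error rates are unknown, so check against your images and give totals with and without probable cases.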